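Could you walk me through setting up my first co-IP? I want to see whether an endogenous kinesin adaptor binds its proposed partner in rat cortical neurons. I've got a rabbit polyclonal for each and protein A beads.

Pull down with one antibody and blot for the partner, alongside an equal amount of normal rabbit IgG as your control. First check that both antibodies detect their targets in your lysate.

Rinse about 10 million neurons in cold PBS and scrape into 0.5 to 1 ml of 50 mM Tris pH 7.4, 150 mM NaCl, 1 mM EDTA and 0.5% NP-40, with protease and phosphatase inhibitors. Leave on ice for 20 minutes, spin at 16,000 g for 15 minutes at 4 °C, and save 5% as input.

Rotate 0.5 to 1 mg of fresh lysate with 2 to 4 µg antibody overnight at 4 °C, then add 25 µl washed bead slurry for one to two hours. Wash four times in cold lysis buffer and elute in 30 µl sample buffer at 95 °C for five minutes.

Blot input, IgG and IP lanes for both proteins. Since both antibodies are rabbit, use a conformation-specific secondary such as TrueBlot, or heavy chain will obscure the 50 kDa region.

If the bait is missing, swap the pulldown antibody. If only the partner is missing, try 0.1% NP-40, shorter incubations or DSP crosslinking before lysis. If the IgG lane is dirty, preclear with beads. Confirm a positive with the reciprocal IP, remembering that the association could be indirect.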